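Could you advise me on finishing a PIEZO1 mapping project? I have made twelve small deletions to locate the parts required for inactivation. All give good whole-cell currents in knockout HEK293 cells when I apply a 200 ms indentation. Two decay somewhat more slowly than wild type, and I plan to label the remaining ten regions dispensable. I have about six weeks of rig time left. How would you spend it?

Most people would pursue the two slow deletions, but your ten negatives need testing just as much. Force dwindles during a held indentation, so deactivation can probably disguise failed inactivation. Run all twelve under cell-attached pressure clamp. Measure peak divided by remaining current after 500 ms at about −60 mmHg, then the fraction of that peak available immediately following 500 ms at −20 mmHg. Reserve "dispensable" for deletions matching wild type on both counts. Reports conflict on how much indentation misses, so plot your two assays against each other to see.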